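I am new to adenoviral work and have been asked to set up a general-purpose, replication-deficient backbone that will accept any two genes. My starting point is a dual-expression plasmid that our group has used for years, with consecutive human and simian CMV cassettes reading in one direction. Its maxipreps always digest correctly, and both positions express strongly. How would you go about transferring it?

Change one promoter first, so that human CMV is partnered with something unrelated, such as EF1α, and use two different polyadenylation signals. Good behaviour in bacteria does not predict stability in a growing adenovirus. There, even the roughly 61% identity between human and simian CMV permits recombination, and the first gene can be almost gone after three passages. Losses may depend on the insert, and few constructs have been examined. For each new gene pair, therefore, check working-stock viral DNA against the plasmid with a digest that isolates the first gene.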